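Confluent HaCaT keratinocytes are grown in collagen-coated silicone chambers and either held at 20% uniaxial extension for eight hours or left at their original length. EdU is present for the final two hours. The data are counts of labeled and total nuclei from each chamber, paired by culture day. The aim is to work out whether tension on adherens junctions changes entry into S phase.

Extension loads both junctions and matrix contacts. As a simple model, let junctions multiply the labeled fraction by J, and let matrix signaling through focal adhesion kinase (FAK) multiply it by F. Then:

R = stretched fraction / static fraction = J × F.

FAK promotes growth, so F can exceed one, even in sheets with almost no visible focal adhesions. Thus R near one cannot exclude J below one.

To obtain J, bring F to one. Apply PF-573228, starting at 10 µM, from two hours before extension through labeling. Treat the static partner too, so that the drug's baseline effect divides out. Confirm that extension raises basal FAK phospho-Tyr925 only without the drug. Now R approximates J.

To attribute J to junctions, deplete α-catenin with the drug still present. Both factors should then approach one, whereas control knockdown should leave R below one. Compare log R among vehicle, drug, and both drug-treated knockdowns over at least four experiments.

Cancellation remains an interpretation, and results across labs conflict. Measure whether J lies below or above one in HaCaT, and recheck with an independent FAK block.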